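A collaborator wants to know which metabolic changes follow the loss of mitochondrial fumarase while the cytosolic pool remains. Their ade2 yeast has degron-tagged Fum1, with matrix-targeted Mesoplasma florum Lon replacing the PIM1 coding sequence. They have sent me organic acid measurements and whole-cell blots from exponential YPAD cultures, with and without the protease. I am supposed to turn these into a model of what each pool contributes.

My model needs a condition in which the matrix pool is actually depleted, and I doubt I have one. With ade2 cells, degradation waits until adenine is running out and division slows. Exponential YPAD cultures should retain their fumarase. I could end up crediting the cytosolic enzyme with work still being done inside mitochondria.

So my first request is a fresh harvest. They should start colonies in synthetic complete medium with 2% glucose and just 19 mg/L adenine, then leave them shaking at 30°C for 16–18 hours with no back-dilution. I want reddened cultures and visible loss of a tagged GFP reporter before anyone extracts metabolites.

Reporter loss won't prove Fum1 loss, particularly with the weaker expression from the PIM1 locus. Cytosolic fumarase could mask depletion on whole-cell blots, so I'll ask for blots of isolated mitochondria treated with proteinase K.

Starvation changes metabolites too. Protease-free, degron-free protease-only and experimental cultures must therefore share the same medium and harvest time. Once mitochondrial depletion is confirmed, I can model the differences between them.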